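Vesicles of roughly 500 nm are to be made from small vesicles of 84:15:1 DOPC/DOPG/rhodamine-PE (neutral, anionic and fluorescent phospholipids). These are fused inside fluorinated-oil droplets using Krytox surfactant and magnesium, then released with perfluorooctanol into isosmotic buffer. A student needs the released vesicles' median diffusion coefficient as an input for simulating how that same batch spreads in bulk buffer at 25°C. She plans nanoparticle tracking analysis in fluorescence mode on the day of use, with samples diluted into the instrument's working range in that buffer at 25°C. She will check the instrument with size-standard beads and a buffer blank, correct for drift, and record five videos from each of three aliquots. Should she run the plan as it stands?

The plan works if the instrument can follow these vesicles, if the tracked motion is Brownian, and if the measured sample represents what will be simulated.

For a 500 nm sphere in a water-like buffer at 25°C, the Stokes-Einstein relation gives about 1 µm²/s. At a typical 30 frames per second, each step is about 0.25 µm per axis, which is readily tracked. Such a vesicle contains roughly two million lipids, so 1% labeling supplies about twenty thousand fluorophores. Brightness should be ample, and bleaching would mainly shorten tracks without changing the motion.

Drift is corrected, dilution makes interactions between vesicles negligible, and isosmotic buffer prevents swelling or shrinkage. These phospholipids are too insoluble for dilution to dissolve the bilayers. Settling is also negligible, since even a solid 500 nm drop of fluorinated oil would sink only about 0.1 µm/s, or 3 nm per frame.

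The least certain assumption is that the released objects are clean 500 nm vesicles. They may retain oil, Krytox or perfluorooctanol, and fusion may give a broad range of sizes. That would matter for a claim about membrane composition or fusion efficiency. Here, however, tracking obtains diffusion coefficients directly from displacements, and the simulation concerns that same batch. Any effect of residues or unexpected size on mobility therefore belongs in the required value. Unlabeled oil droplets are invisible in fluorescence mode. Unfused vesicles of, say, 100 nm would be about 25 times dimmer and five times faster, so they would not be mistaken for the fused product in the distribution.

Finally, the buffer, temperature and day of measurement match the intended use. The beads and blank check calibration and background, while fifteen videos across three aliquots show the sampling variation within the one batch of interest.

The measurement thus supplies the quantity the simulation needs, and she should run the plan as it stands.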